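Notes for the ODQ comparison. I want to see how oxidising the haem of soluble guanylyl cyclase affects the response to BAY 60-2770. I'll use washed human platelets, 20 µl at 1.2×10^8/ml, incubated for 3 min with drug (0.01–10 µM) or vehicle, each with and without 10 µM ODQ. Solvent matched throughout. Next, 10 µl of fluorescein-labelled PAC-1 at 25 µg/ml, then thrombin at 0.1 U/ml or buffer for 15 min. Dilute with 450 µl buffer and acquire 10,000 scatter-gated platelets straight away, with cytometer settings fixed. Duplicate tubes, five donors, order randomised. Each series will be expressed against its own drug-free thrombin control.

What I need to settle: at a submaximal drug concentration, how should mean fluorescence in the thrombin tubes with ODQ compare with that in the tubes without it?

PAC-1 binds the active conformation of integrin αIIbβ3, so thrombin should raise fluorescence well above the buffer level. cGMP opposes that activation through protein kinase G. BAY 60-2770 acts on guanylyl cyclase whose haem is oxidised or missing, and ODQ moves more of the enzyme into that responsive pool. A given submaximal dose should therefore produce more cGMP with ODQ and leave fewer integrins active.

Could a change in nonspecific antibody sticking imitate this? The tubes being compared have the same antibody, thrombin, drug concentration and solvent, so ODQ itself would have to alter sticking, and do so only when the drug was present, since each series has its own drug-free control. Background is also normally small beside thrombin-induced PAC-1 binding. Any slight loss of sticking in less activated platelets would simply follow the real inhibition. It is not a credible source of a substantial difference here.

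ODQ alone should have little effect on the thrombin response, as washed platelets have little NO stimulation to lose. The two series should be close at ineffective drug doses and may converge again if inhibition becomes maximal.

At a submaximal concentration, mean fluorescence should be lower with ODQ than without it, both in raw units and as a percentage of the corresponding thrombin control. The inhibition curve should shift to the left, showing that haem oxidation enhances the response to BAY 60-2770.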